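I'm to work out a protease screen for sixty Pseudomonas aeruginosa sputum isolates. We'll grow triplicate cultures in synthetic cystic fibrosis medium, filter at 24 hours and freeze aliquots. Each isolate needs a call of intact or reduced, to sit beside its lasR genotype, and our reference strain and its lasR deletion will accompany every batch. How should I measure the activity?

I'd be inferring the loss of one contributor from an outcome that several could deliver. If another keeps the outcome going, the missing one looks dispensable. Non-replicating HIV particles offer an example: opened with only a little pore-forming peptide, they make DNA without the capsid stabiliser they otherwise need, possibly because leftover membrane holds the core together.

My first thought was dyed hide powder, but proteases that don't answer to LasR might prop up that signal much as the membrane may prop up the core. I'd then score deficient isolates as intact and decide that their mutations were harmless.

The explanation is unproven, but hide powder does miss some clinical lasR mutants while behaving perfectly on a reference pair. I'll base the calls on casein and elastin. After matching filtrates for harvest density, I'll put 30 µL on milk agar disks for 16 hours at 37°C, and shake 100 µL with 10 mg of Elastin-Congo Red in 900 µL of Tris-calcium buffer, reading the supernatant at 495 nm. Only isolates retaining both activities will count as intact.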